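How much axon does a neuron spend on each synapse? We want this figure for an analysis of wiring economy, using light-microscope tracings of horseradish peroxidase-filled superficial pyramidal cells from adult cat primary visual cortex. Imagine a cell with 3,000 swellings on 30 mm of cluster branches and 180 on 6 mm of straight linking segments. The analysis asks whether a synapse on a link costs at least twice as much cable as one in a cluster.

Calculate the two costs separately, and express the linking cost as a range. The reason lies in what produces a visible swelling.

The label fills both synaptic boutons and bulges that hold mitochondria but no vesicles. Light microscopy cannot resolve synapses, so the observed count is N = S + B, where S is synaptic swellings and B is bulges. Defining f = S/N gives S = fN, and a length D of axon costs D/(fN) per synapse.

In the clusters of these cells B is almost zero, so f is about 1 and the example costs 10 µm per synapse. On links, counted at 100× with very small swellings included, B roughly equals S. Using D/N there gives only about half the true cost.

Letting the linking f range from 0.4 to 1 gives 6,000/(180f), or 33 to 83 µm per synapse. A verdict that flipped inside this interval would call for serial electron microscopy of both compartments. Here every value exceeds 20 µm, so report that linking synapses cost about three to eight times as much cable and meet the criterion.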